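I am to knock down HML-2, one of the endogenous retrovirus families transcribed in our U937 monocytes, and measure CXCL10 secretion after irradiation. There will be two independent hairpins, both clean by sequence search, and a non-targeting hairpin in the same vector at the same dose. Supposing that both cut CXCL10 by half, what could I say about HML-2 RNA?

The vector might itself provoke inflammation, but the matched control covers that. What bothers me is that I am removing one of several inputs and assuming that the rest stay put. When inputs are linked, the difference includes all their losses. Cycloheximide, used to raise amino acids and so activate the growth regulator mTORC1, also depletes a short-lived brake on that regulator, possibly inflating the response.

My other inputs are the remaining retroviral families, so I could exaggerate HML-2's direct share. Limited evidence says that knocking it down can lower even distant families, possibly by weakening the interferon or NF-κB signals that drive them. Both hairpins would do that, so their agreement can't exclude it.

I will measure about five other expressed families, including ones with no hairpin match, for each hairpin with and without irradiation. If they drop, I will attribute the CXCL10 loss to reduced expression of several families after targeting one.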